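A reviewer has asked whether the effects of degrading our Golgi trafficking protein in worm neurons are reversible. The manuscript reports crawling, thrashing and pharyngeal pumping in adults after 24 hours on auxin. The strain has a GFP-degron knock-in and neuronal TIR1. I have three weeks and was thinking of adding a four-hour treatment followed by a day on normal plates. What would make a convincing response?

Spend the first week learning when each phenotype appears. Your 24-hour endpoint cannot distinguish a behaviour that fails at three hours from one that fails at eighteen. Test all three after 1, 2, 4, 8, 12, 18 and 24 hours of uninterrupted auxin, starting the longest treatment first so that ages agree.

In the second week, track GFP for two days after several candidate pulses. Longer pulses may give weaker restoration, so keep the shortest that causes the phenotype the reviewer questions. Mark any behaviour whose onset falls after that pulse ends but before GFP returns. It could pass at removal and fail the next day, while an earlier phenotype is resolving. Your proposed experiment would leave that mixture unexplained.

In the third week, measure GFP and every behaviour at removal, 24 hours and 48 hours, including age-matched untreated animals. Tell the reviewer which functions were unaffected, which recovered, which stayed impaired and which declined late. Show the protein curve alongside, since a lingering defect with incomplete GFP recovery does not establish irreversibility.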